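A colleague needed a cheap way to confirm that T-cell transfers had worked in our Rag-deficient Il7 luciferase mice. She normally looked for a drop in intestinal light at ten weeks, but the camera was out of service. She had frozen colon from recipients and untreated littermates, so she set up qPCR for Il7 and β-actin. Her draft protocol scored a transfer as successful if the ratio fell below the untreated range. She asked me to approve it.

Light tracks total output, whereas normalized qPCR tracks a transcript's share of tissue RNA. Transferred T cells consume IL-7, shrinking the overgrown epithelium that makes it. The gut dims, but Il7 and β-actin RNA are lost together, which largely cancels in the ratio. Consumption also apparently relieves IL-7 receptor-dependent repression of Il7, so the ratio can rise modestly. Her rule could therefore reject successful transfers. She should confirm engraftment by flow cytometry. Because laboratories report mixed results, she should also compare epithelial counts and qPCR in confirmed recipients and controls.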